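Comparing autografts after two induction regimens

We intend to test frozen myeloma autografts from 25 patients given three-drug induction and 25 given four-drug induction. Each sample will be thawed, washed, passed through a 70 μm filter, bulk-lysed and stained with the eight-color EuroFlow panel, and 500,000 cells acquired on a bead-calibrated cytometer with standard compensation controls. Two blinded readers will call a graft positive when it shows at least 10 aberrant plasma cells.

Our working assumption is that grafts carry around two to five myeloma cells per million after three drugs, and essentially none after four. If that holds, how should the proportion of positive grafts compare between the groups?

A myeloma cell in one of these grafts must survive thawing, washing, filtration and lysis, and then be among the cells actually acquired. It may lose some CD138 along the way, but the remaining markers should usually identify it. Its main obstacle is rarity.

At two to five cells per million, 500,000 acquired cells contain an average of only 1 to 2.5 myeloma cells, even with perfect recovery. The ten-cell rule corresponds to 20 per million, four to ten times the assumed burden. At the upper mean of 2.5, the Poisson probability of seeing ten or more is roughly 0.03% per graft. The chance of even one positive among 25 such grafts is therefore below 1%.

Background events and handling losses could also disturb such small counts, but neither is likely to change the outcome. Selective loss would only push counts further below the threshold. Background would have to supply about eight convincing aberrant plasma cells per sample, which is unlikely with eight-color gating and would affect both groups.

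Essentially no grafts should be called positive in either group, most likely 0 of 25 against 0 of 25, even if the fourth drug truly removes the contamination. That result would say nothing about equivalence. Detecting the assumed difference requires about ten million evaluable cells per graft, giving an expected 20 to 50 myeloma cells after three drugs, with extra starting material to cover processing losses. At that depth, nearly all three-drug grafts should be positive and nearly all four-drug grafts negative.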